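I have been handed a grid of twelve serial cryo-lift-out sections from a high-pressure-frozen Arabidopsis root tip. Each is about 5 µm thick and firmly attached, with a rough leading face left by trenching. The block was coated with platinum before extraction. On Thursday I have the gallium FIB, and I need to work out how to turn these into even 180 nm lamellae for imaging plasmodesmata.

Slicing exposed new tops, so the block's coating no longer protects them. If I simply polish and coat, even at low current, the beam will probably carry surface irregularities into the face, leaving curtains. I will therefore cap the tops first with about 20 seconds of organometallic platinum. Then I will polish each face through that cap at 30 kV and 1 nA, and coat it for about 60 seconds at the milling angle. Other labs report mixed results, so I will check one lamella by cryo-TEM for unbroken platinum and minimal streaking.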